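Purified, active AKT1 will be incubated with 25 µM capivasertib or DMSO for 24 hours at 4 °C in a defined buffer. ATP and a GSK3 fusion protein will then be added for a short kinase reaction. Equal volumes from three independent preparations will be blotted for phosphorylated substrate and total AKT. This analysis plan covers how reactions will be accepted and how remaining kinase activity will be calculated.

Total AKT will serve as the enzyme input control. In living cells, a day with an ATP-competitive inhibitor can reduce AKT abundance, and a weaker band must be tolerated. These tubes contain purified enzyme without the cellular machinery that makes and degrades proteins, so matched AKT bands remain a valid requirement. Reactions outside normal replicate variation will be repeated after checking pipetting, precipitation and transfer. Using background-subtracted signals within the linear range, we will report percent activity as 100 × (phosphorylated substrate/AKT with drug) / (phosphorylated substrate/AKT with DMSO).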